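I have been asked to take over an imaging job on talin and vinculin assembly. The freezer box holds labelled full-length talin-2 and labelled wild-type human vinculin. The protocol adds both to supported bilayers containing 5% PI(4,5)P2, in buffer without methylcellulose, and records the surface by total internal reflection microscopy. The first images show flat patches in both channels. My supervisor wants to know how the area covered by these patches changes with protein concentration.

My first thought is whether wild-type vinculin is suitable. It would fail if I were asking it to condense closed talin-2 in solution with no other activator. In that setting, at least in low-salt, crowded buffer, I would need both head–tail contacts broken, using N773A/E775A plus K944Q/R945Q/K1061Q. The double mutant or D1 would not do.

Here, though, the bilayer contains 5% PI(4,5)P2, which supplies the activation of talin. Talin-2 and wild-type vinculin are expected to form flat clusters on such a surface without crowder. I have no reason to change the protein. Those tail residues are also implicated in lipid binding, so mutating them could complicate my measurement.

I will carry on with the existing protocol.

1. I will prepare bilayers with the same lipid composition and check that they are continuous and fluid, since defects can collect protein.
2. I will add talin-2 and wild-type vinculin across a concentration series, keeping their ratio fixed and matching the salt contributed by the stocks.
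3. I will include bilayers without PI(4,5)P2 to check lipid dependence, and samples with each protein alone to see what each contributes and to measure bleed-through.
4. I will image every chamber at the same time after addition, using identical illumination and fields chosen without regard to their appearance.
5. I will correct for background and uneven illumination, apply one thresholding rule to the talin channel, and divide patch area by the total bilayer area imaged.
6. I will measure vinculin intensity within those outlines to confirm that the patches contain both proteins.
7. I will repeat the series on independently prepared bilayers and plot coverage against concentration, treating each bilayer as a replicate.

I can report the result as membrane-associated clustering of the wild-type proteins, with no new cloning needed.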